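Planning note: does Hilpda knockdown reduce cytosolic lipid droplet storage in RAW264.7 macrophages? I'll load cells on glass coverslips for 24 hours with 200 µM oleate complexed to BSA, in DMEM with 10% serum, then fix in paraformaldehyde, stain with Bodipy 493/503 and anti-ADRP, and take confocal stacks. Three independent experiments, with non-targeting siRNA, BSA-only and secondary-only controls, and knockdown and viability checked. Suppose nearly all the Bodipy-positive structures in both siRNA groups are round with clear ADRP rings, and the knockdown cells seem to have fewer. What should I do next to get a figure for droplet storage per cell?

Before measuring these structures, I need to be comfortable calling them cytosolic droplets. Bodipy also stains neutral lipid in endolysosomes, which could matter in a macrophage. But I am supplying fatty acid on albumin, which feeds triglyceride synthesis at the ER, and nearly every structure has an ADRP ring in both groups. With a clean secondary-only control, that settles their identity well enough. A lysosomal marker or electron microscopy would be unlikely to change my interpretation.

Could the knockdown simply be changing the marker? ADRP is degraded when it has no droplet to occupy, so its intensity is not an independent measure of storage. However, the rings remain clear after knockdown, and I can measure the Bodipy cores directly. Serious lipid extraction during staining also seems unlikely, since paraformaldehyde preserves droplets and these are still round and filled. Sick or poorly transfected cells are already addressed by my viability and knockdown checks.

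What does affect the answer is that fewer droplets need not mean less lipid. Volume scales with the cube of diameter, so half as many droplets would hold the same amount if each were only about a quarter wider. Hilpda restrains ATGL-mediated lipolysis, making a real decrease plausible, but a count alone would not demonstrate it. My stacks already contain the size information. Axial blur will inflate small droplets, though identically acquired images should still support a relative comparison, and summed volume tolerates touching droplets better than counting does.

So I'll go straight to quantifying the existing stacks, segmenting Bodipy in three dimensions and summing droplet volume within each whole cell. I'll use one fixed threshold rule on coded images, including cells with no droplets, for roughly fifty to a hundred cells per condition per experiment. The figure will show total droplet volume per cell, with number and size alongside, and the comparison will use the three paired experiment means. I'm confident this will measure storage well enough without another experiment.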